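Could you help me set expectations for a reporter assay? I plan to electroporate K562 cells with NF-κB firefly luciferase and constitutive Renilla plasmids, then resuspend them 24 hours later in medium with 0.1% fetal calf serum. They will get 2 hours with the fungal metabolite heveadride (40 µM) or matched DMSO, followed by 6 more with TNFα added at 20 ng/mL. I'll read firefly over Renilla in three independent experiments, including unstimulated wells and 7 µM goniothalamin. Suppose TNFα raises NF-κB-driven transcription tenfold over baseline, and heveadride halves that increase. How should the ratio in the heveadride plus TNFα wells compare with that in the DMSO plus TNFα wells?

I'll start with the arithmetic. If baseline transcription is 1, TNFα takes it to 10, an increase of 9. Halving that increase leaves 5.5. Would the luciferase ratio follow? Firefly protein turns over within a few hours, so six hours of stimulation should let the signal largely reflect the new rate. Leftover baseline protein will trim the fold induction, but if TNFα gave only sixfold in light output, heveadride would give 3.5-fold, or 58% of control instead of 55%.

I also wonder whether 40 µM compound in so little serum could distort the readout through toxicity or direct luciferase inhibition. Cell loss largely cancels in the ratio, and erasing the effect would take a selective fall of about 45% in Renilla, a fairly stable protein, within eight hours. Nothing here suggests that, or inhibition of firefly itself. Raw Renilla counts and unstimulated wells with heveadride would help reveal either.

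So I expect the heveadride plus TNFα ratio to be about 55% of the DMSO plus TNFα ratio, or roughly 5.5 against 10 when unstimulated wells are set to 1. After subtracting baseline, that is 50% inhibition.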